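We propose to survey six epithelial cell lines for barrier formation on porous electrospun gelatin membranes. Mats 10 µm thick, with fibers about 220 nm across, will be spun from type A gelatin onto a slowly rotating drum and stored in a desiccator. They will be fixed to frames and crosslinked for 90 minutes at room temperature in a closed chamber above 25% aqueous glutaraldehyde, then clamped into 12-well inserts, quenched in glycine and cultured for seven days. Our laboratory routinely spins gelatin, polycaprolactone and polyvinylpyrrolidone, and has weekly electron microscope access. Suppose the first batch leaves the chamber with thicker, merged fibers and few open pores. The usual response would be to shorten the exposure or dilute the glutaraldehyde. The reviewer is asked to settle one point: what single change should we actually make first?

Thick, merged fibers look like too much treatment, but I need to ask what did the merging. Crosslinking ties gelatin chains together and restrains flow. Fusion requires them to move, which points to a plasticiser, and the chamber supplies one, since the source is 75% water. Treating the solution as ideal, I get a water mole fraction of about 0.94, so the air could approach saturation.

Vapour fixation over an aqueous solution is gentle on materials that tolerate moisture. Here I have uncrosslinked, hygroscopic fibers only 220 nm across, which can take up water very quickly. They could swell and fuse before enough crosslinks form. Diluting the glutaraldehyde would then slow fixation while keeping the air at least as wet. Shortening the exposure might spare some pores, but risks a mat that dissolves during seven days of culture.

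Could the fibers have landed wet and fused on the drum? That is possible, though less likely in a laboratory that spins gelatin routinely, and a spare piece would show it. Desiccator storage argues against damage while waiting. The frames should limit shrinkage, and glycine and medium cannot explain a defect already present on leaving the chamber. Switching to polycaprolactone would avoid swelling, but would change the substrate the survey is about.

I therefore want less water vapour without losing the aldehyde. Completely dry conditions could slow the reaction too much, and a separate desiccant would be competing with an open water source. Dissolving salt in the source lowers its water activity directly, with saturated sodium chloride giving roughly 75% humidity.

My single change is to lower the chamber humidity by saturating the glutaraldehyde solution with sodium chloride, keeping the 90 minutes. I would image pieces as spun, after crosslinking and after seven days in medium at 37 °C before committing cells. I am fairly confident that water is the cause, and less sure that this first humidity setting will be low enough.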